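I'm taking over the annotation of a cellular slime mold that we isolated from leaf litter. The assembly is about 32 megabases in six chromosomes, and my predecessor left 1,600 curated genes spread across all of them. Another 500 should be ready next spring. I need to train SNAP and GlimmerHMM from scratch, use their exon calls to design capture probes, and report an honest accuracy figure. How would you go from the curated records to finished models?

The DNA exported on either side of a training gene helps train the model, and its length can count for as much as the number of genes. Going from 250 to 1,000 bases can cost SNAP up to roughly ten points in both exon sensitivity and specificity, while GlimmerHMM may stay flat or improve a little. One standard export could thus waste much of your predecessor's work. Choose a length for each program before adjusting anything finer.

1. Save all curated genes on one chromosome for the final test. Take a few hundred from the other five for tuning, and train on what remains.

2. Export those training genes with 250, 500 and 1,000 bases on each side. Recompute the exon coordinates, and make sure that all three files contain the same genes, especially near sequence ends.

3. Train both finders on every file. Run the six models across the full chromosomes on which the tuning genes lie.

4. Restrict scoring to the interval between each tuning gene's start and stop codons, since calls beyond it may be uncurated genes. A correct exon matches at both boundaries. Sensitivity is correct exons over reference exons, and specificity is correct exons over predicted exons.

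5. Select a length separately for each finder. Your probes depend on exons, so decide by exon scores. Whole-gene scores can sit still through a large exon loss, and nucleotide scores may tell yet another story.

6. Maintain two exports unless the same length suits both. Should your pipeline accept only one, follow the finder whose scores depend more on length, probably SNAP.

7. Repeat the training on resampled genes, as a lead of a point or two may be chance. Then score the saved chromosome a single time and report that figure.

8. Redo the comparison next spring, because the penalty for a poor length can grow with the training set.

If you have no time to compare, 250 bases is a reasonable start for SNAP in a compact genome like yours. The evidence for it is limited, and does not cover lengths below 250 or above 1,000, so trust your own tuning scores first.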